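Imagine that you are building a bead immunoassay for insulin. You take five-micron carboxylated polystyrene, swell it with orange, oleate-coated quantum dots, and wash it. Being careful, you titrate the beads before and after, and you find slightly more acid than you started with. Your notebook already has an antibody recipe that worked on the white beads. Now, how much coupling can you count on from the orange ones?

Perhaps only a third as much, although that estimate is thinly supported. The dots settle on the outside, apparently covering carboxyls while their oleate pads the titration. Protons get in where amines cannot. So both your titration and your old recipe promise too much. Measure the orange beads, with white ones alongside. Couple a saturating dose of a pyridyl disulfide amine, wash, cleave with TCEP, and spin the beads out. The supernatant's absorbance at 343 nanometers counts the sites that really reacted. That is your ceiling, and you optimize the antibody beneath it.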